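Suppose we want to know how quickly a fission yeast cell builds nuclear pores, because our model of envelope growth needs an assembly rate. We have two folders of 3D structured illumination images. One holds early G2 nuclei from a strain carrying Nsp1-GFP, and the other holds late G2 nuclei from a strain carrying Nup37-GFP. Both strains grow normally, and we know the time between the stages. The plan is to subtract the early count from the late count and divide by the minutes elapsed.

Look at what else changes between those folders. Different tagged nucleoporins give reproducibly different counts, so our subtraction mixes assembly with a marker offset. Because the gain is only part of the total, a modest offset can badly distort the rate. Picking equally bright proteins, or partners in one subcomplex, would not protect us.

So we image both stages with one nucleoporin and one fluorophore, in the same experiment, with fixed detection settings. Early G2 is our control. In each independent replicate, we divide the mean late count by the mean early count. That fold increase should agree across markers better than the counts do.

For pores per minute, we must also allow for neighbors merging. We analyze simulated nuclei with known pore numbers and our microscope's blur and noise, then divide each stage's count by its fraction recovered. The rate is (corrected late count − corrected early count) / elapsed time.

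Quote the marker with that rate, because the correction leaves its offset in place. The offset is unexplained and the evidence is narrow, so measure it by imaging both strains side by side at matching stages.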